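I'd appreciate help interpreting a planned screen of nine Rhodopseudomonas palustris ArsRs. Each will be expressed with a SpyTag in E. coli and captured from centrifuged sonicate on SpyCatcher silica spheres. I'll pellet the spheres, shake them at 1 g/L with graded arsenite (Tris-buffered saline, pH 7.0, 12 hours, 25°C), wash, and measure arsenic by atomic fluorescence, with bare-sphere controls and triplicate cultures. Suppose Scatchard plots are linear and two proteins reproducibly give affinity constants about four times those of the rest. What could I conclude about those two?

Let's put rough amounts on the board. If a gram of spheres captures 10–50 mg of a roughly 15 kDa protein, we have about 0.7–3 μM ArsR in the assay. That can deplete arsenite at the low end of the series, so we use free arsenite in the Scatchard plot, as usual. Differences in expression or active fraction then change the number of sites, which moves the intercept without changing the slope.

Next we ask whether lysate carried along with the spheres could compete. Glutathione is millimolar inside E. coli, but perhaps 0.1 mM in the sonicate. Carrying 10 μl into each milliliter of assay leaves roughly 1 μM, far too little to compete well when several separate glutathione molecules must assemble around one arsenic. ArsR supplies its cysteines together in one site.

Adsorbed host proteins could add binding, but few have comparable arsenite sites. To fake a fourfold difference, they would have to supply a substantial share of the tight sites, or interfere selectively with particular ArsRs, in culture after culture. All nine preparations share the same host background, and a substantial second class of sites would tend to bend the plots. Spheres exposed to empty-vector lysate would check this more directly than bare spheres, but I would expect a small correction.

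Finally, we compare times. A small solute crosses micrometer distances in well under a second, so 12 hours is generous for access and should allow binding to settle. A brief wash should retain most thiolate-bound arsenic, and a constant fractional loss would mainly reduce apparent capacity.

We can reasonably conclude that those two ArsRs bind arsenite about four times as tightly under these conditions, reaching half-saturation at roughly a quarter of the free concentration the others need. They are the best candidates to pursue for binding dilute arsenite, with capacity, selectivity and regulatory response being separate properties to measure.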